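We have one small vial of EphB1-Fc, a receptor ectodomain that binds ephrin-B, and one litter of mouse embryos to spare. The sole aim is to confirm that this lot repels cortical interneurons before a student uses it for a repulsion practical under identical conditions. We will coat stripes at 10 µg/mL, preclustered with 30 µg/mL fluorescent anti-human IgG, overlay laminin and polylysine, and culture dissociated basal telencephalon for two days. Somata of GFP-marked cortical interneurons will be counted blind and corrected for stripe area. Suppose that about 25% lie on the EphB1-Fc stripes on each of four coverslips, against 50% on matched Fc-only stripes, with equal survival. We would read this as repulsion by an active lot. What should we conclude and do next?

The protein goes down first, so I will start there. EphB1-Fc is clustered by the fluorescent antibody and adsorbs in lanes, carrying the antibody and its dye with it. Either passenger, or the Fc portion, could make those lanes unattractive. But the matched Fc-only stripes carry the same things and give 50%, so neither they nor the stripe geometry explain the shift.

Laminin and polylysine come next. They could bury the receptor, but that would weaken a response, and I am seeing a strong one. The bound protein could instead exclude some laminin and leave a poorer surface. Fc clusters should do much the same, although I cannot assume that two proteins coat identically. That leaves a small risk of a nonspecific contribution, but I know that these interneurons express B-class ephrins, and avoidance is the expected response to clustered EphB1.

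Then the cells arrive. Basal telencephalon brings striatal and other neurons, which may respond differently and could dilute a total count. I am counting only GFP-marked cortical interneurons, blind and corrected for area, so that dilution does not apply. Dissociation might strip their surface ephrins, but two days allows replacement, and again the error would hide an effect.

Over those two days, somata could become scarce on the stripes by dying, by attaching less well or by moving away. Equal survival argues against death. An endpoint count cannot separate the other two, which would matter if I were making a claim about migration or reverse signalling. The student, however, will use the same coating, cells and readout, and will see the same avoidance either way.

Finally, four coverslips from one litter say little about variation between litters, but the lot is what I am testing, and all four show a threefold preference for the alternative lanes. Further controls would use up the vial without changing my decision.

I am confident that this lot repels cortical interneurons in the sense the practical requires. We should keep the remaining protein for the student and go ahead as planned.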